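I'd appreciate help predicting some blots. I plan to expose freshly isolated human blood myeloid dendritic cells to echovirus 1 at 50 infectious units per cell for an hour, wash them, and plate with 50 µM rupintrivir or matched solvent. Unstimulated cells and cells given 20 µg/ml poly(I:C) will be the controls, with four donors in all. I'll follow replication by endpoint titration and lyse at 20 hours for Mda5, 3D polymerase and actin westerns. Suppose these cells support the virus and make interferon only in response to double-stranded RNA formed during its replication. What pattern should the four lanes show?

Mda5 is present at low levels in resting cells and is strongly induced by type I interferon, so its band reports the interferon response. The 3D polymerase is not a component of the virion and builds up only as viral RNA is amplified and translated. Rupintrivir inhibits the 3C protease, preventing the polyprotein processing needed to assemble the replication machinery.

Could such a large inoculum get far enough in the hour before the drug arrives to induce Mda5 anyway? That hour is spent mostly on attachment, entry and uncoating, and substantial RNA synthesis takes a few hours. At 50 µM, rupintrivir is far above the submicromolar concentrations that inhibit enteroviruses, so it should act before much double-stranded RNA forms. Incoming genomes are single-stranded and, on your premise, would not induce interferon themselves. Titres should rise with solvent and stay flat or fall with the drug.

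At 20 hours, unstimulated cells should therefore show faint or undetectable Mda5 and no 3D. The poly(I:C) lane should show strong Mda5 and no 3D, since poly(I:C) mimics the double-stranded RNA directly. Virus with solvent should show raised Mda5 and a clear 3D band, possibly with its larger 3CD precursor. Virus with rupintrivir should resemble the unstimulated lane, with near-baseline Mda5 and little or no 3D. Actin should be similar with equal loading, and the pattern should hold across donors even as band strengths vary.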